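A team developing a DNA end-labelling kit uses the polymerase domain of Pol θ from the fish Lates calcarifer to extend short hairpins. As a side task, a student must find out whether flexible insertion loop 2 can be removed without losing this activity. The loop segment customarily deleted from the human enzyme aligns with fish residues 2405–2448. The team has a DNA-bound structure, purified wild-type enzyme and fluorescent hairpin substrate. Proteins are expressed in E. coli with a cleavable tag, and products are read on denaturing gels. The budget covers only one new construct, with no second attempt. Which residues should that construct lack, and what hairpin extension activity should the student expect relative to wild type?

The weak point is the assumption that a deletion borrowed from the human enzyme removes only flexible loop from the fish enzyme. Insertions are where alignments are least reliable, and residues 2405–2448 could include ordered segments that pack against the polymerase or support the primer. With one construct, an inactive protein would leave the student unable to distinguish a necessary loop from a badly placed cut.

Consider first the protein as it folds in E. coli. The residues on either side of the deletion must meet, and if they lie far apart in the native fold, joining them will strain the neighbouring structure. A tag could keep that damaged protein soluble, only for it to precipitate after cleavage or survive purification partly inactive. The team's DNA-bound structure addresses this at no cost, since it shows where ordered chain ends and what gap must be bridged. I have not seen the coordinates, so exact endpoints from me would be invented.

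The purified enzyme must then hold a short hairpin. Such a substrate offers little duplex to grip, making contacts near the primer end especially valuable. Removing the ordered base of the loop could therefore abolish hairpin extension while sparing synthesis on longer duplexes. Removing only the disordered portion is much safer, although unresolved basic residues can still contribute to binding, so some loss remains possible.

The readout concerns me less. A denaturing gel separates extended from unextended fluorescent hairpin, and both remain visible in the lane. The existing wild-type enzyme provides the right comparison, and any effect of the dye is largely shared between the two reactions.

Delete only the loop 2 residues unresolved in the fish DNA-bound structure, rather than copying 2405–2448. Keep all ordered flanking residues, and bridge their ends with a glycine-serine linker long enough to span the measured gap. Expect hairpin extension to be retained at roughly wild-type levels, perhaps somewhat lower. I am moderately confident, because disordered residues may still help bind DNA.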